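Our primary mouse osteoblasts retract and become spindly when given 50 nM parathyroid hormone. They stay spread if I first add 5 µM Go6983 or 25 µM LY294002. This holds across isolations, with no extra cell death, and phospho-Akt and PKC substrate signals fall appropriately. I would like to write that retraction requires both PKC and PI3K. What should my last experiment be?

Challenge each assignment with different chemistry. Your drugs both reportedly affect L-type calcium channels, and repeats, survival and blots cannot exclude that common cause.

Test an unrelated PKC inhibitor and replenished wortmannin at up to 1 µM, confirming that each kinase stays suppressed. Alongside them, titrate nifedipine and diltiazem separately, and give PMA alone to probe sufficiency.

Write "requires" only where independent inhibitors agree. Retraction despite kinase suppression makes your earlier hit probably off-target. Channel blockers can mislead too, especially at high doses, so confirm any channel claim by knockdown.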